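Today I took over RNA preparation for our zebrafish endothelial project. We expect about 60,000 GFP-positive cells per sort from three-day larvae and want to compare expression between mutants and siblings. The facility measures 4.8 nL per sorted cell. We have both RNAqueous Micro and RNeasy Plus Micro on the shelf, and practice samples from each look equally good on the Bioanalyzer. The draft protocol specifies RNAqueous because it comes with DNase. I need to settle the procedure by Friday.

Each eluate comes from whole lysed cells, so it holds their RNA plus whatever genomic DNA escapes removal. That DNA can pass for expression, and a handsome electrophoresis trace will not exclude it.

I am changing the draft to RNeasy Plus Micro. With so little material, its gDNA Eliminator column should take out almost all the DNA. The RNAqueous digest tends to leave more, and even digesting again may not finish the job. The reason is unknown and the evidence is slim, drawn from whole embryos, so I want to see it in our cells.

I will sort straight into 350 µL of lysis buffer, keeping the sorted volume no larger than that. Dividing 350 µL by 4.8 nL gives about 73,000 cells, so we fit. Bigger sorts will get more buffer.

For the pilot, I need about five extractions with the Eliminator and five without. Half of each eluate gets Heat&Run, which needs no cleanup and so costs little RNA.

The deciding test is qPCR on 2 ng of each RNA with no reverse transcription, plus no-template controls. I will use reference gene primers that work on genomic DNA, and primers for a multicopy repeat. A blank gene assay alone could hide residue that the abundant repeat would show. For each assay I will calculate the fraction remaining as 2^(Cq untreated − Cq treated), so a ten-cycle delay would mean about a thousandth.

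If I see only a weak repeat signal, I can skip the extra digest. If the gene comes up too, I will add it and test again.

Last, I will check yield and integrity on a high-sensitivity chip, wanting at least 8. That score is mostly ribosomal, so I will also compare the ends of one transcript in oligo-dT-primed cDNA, looking for Cq(5′) − Cq(3′) of roughly one or less, assay permitting. Any change of tissue or input means piloting again.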